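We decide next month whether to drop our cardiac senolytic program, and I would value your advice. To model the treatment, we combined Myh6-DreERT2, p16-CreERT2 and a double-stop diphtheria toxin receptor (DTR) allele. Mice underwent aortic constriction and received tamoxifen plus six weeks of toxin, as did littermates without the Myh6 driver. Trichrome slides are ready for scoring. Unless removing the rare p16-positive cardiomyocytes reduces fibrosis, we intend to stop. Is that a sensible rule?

Your controls lack Myh6-DreERT2, so only the experimental hearts spent six weeks on toxin with most cardiomyocytes behind a single stop. Slight leak could have caused enough scarring to mask a benefit.

Before deciding, compare triple-allele mice with Myh6-DreERT2;DTR littermates lacking p16-CreERT2, using identical surgery, tamoxifen and toxin. Note that the p16 driver is then unmatched. This concern rests on sparse liver evidence, so first measure cell death and collagen in unoperated, tamoxifen-treated mice of that control genotype, with and without toxin. If background approaches your hoped-for benefit, change systems.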